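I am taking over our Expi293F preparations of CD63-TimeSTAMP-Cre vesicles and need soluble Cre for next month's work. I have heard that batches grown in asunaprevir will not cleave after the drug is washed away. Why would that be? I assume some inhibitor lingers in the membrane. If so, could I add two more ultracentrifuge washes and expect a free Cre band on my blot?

The effect itself is something I can plan around. These vesicles come out of a drug-treated culture with nearly all their Cre tethered, and three days at 22 or 37 °C does not free it.

My explanation is the weak part, because the cause has not been established. Lingering inhibitor could do it, but so could a protease that no longer works in isolated vesicles. I notice that batches made without any drug also stop cleaving after isolation, although they still contain some fusion. I therefore have no grounds for staking a preparation on two extra spins.

What does give free Cre is production without asunaprevir. Cleavage is probably slow enough for some fusion to be sorted into vesicles first, which would fit with unanchored Cre being undetectable in them. I do not need to settle either mechanism to do this job.

I will drop the additional washes, keep the drug out from transfection onward, collect at about 48 hours and take the free Cre present after purification as my final yield.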